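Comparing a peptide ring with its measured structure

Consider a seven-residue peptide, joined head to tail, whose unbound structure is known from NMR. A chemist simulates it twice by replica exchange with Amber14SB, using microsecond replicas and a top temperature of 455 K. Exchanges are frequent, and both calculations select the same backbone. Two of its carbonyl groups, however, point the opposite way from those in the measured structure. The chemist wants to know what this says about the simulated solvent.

It says little so far. Reorienting the backbone may demand simultaneous ψ flips, and duplicate calculations can stall behind the same barrier. Raise the top temperature alone until the flips repeatedly reverse. If the favored backbone then fades at 300 K, trapping is implicated; if it persists, question the energy model. Also vary the sampler and the ψ parameters independently. To predict a structure, combine equal samples from Amber96 and Amber14SB, each run with replica exchange and simulated tempering, and select the largest cluster. Different protocols tend to share the native basin while making different mistakes.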